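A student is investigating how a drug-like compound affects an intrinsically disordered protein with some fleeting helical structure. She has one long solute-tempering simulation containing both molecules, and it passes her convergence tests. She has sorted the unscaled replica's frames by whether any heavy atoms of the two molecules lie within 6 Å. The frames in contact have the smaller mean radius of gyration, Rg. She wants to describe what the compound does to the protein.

**1. What can she conclude so far?**

She can say only that bound and unbound frames differ. Unbound frames may exceed the ligand-free protein's Rg by about 1 Å even when convergence tests pass, perhaps because binding removes compact conformations from a poorly sampled pool. How widely this happens is uncertain, so she must check.

**2. Which comparison measures the compound's effect?**

She needs a protein-only (apo) run with the same force field, box and temperature ladder, and similar length. She subtracts its mean Rg from the bound mean, adding blocking errors in quadrature. Using all frames in place of bound frames gives the net effect at her concentration. If unbound minus apo rivals her original gap, that gap does not demonstrate compaction.

**3. Would an unchanged mean show that nothing happened?**

No, because compact helical conformations can still become more common. She should map Rg against Sα, a smooth count of helical six-residue windows. She then compares apo and bound populations with Sα just above the main apo minimum or higher and Rg within the compact basin, varying both thresholds.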